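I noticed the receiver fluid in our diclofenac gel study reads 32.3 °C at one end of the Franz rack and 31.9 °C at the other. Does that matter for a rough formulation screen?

No, that's fine. The usual target for skin permeation work is 32 ± 1 °C, and both ends are comfortably inside it. A 0.4 °C difference might shift diclofenac flux by a few percent, whereas replicate pieces of skin commonly differ by 20 to 30% or more. Even with a synthetic membrane, it is unlikely to change any ranking you would act on in a rough screen.

Small gradients like this are normal when circulating water cools slightly along the rack, and the difference is also within the accuracy of many lab thermometers. I wouldn't adjust the bath or repeat any runs because of it.

The one free precaution is to spread each gel's replicates along the rack, so that no formulation sits entirely at the warm end. If you're using skin, distribute pieces from each donor across the formulations too, and include the same reference gel in every run so you can compare between days.

Strictly, the 32 °C target applies to the skin or membrane surface, which can be a little cooler than the receiver fluid. If you have an infrared thermometer handy, check it after about 30 minutes of equilibration, before dosing. I'd only investigate if cells fell outside 31 to 33 °C or the gap kept growing, in which case look for kinked tubing, air in a water jacket or a draught.

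Otherwise, note the two readings and carry on. Consistent dosing, steady stirring and keeping bubbles out from under the membrane will do much more for your comparison.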